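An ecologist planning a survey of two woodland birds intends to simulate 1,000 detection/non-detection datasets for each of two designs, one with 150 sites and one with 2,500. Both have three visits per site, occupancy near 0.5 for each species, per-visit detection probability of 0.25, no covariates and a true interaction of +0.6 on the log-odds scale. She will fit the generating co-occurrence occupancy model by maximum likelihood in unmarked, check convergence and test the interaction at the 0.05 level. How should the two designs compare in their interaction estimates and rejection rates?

With three visits, a species that is present is detected at least once with probability 1 − 0.75³, or about 0.58. Both birds are therefore recorded at only a third of the sites they share. Could so many misses hide or distort the association? The fitted model matches the generating one, so it corrects the dilution given enough data, but it cannot recover the lost information.

That loss is substantial. An interaction of +0.6 corresponds to a correlation of about 0.15 between true presences, but only about 0.06 between observed ones. Multiplying by the square root of the number of sites gives a rough expected test statistic of 0.7 at 150 sites and 3.0 at 2,500. The corresponding standard errors for the interaction are roughly 0.8 or more, and 0.2.

At 150 sites, some fits will also put one of the four occupancy states near zero probability, producing huge estimates and standard errors even when the optimiser reports convergence. These can distort the mean and make Wald tests conservative, so she should report medians and boundary fits too.

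The 2,500-site design should give estimates clustered near +0.6 and reject in roughly 85% of datasets. The 150-site design should give widely scattered estimates, with a median in the region of +0.6, about a quarter negative and some extreme. It will reject only about 10% of the time or less, usually missing the real association.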